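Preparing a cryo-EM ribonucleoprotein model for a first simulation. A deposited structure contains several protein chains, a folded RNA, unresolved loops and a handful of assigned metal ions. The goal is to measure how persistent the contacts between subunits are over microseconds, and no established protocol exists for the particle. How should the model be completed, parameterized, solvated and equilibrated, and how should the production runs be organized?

I would use Amber with ff14SB, OL3 for RNA and SPC/E water, and run five independent replicas of 1 to 2 µs. OPC water can disrupt intricate RNA folds and possibly protein-RNA interfaces on this timescale, while SPC/E may overstabilize contacts. Run matched replicas with ff19SB and OPC to see which conclusions depend on the model.

Check the interfaces against the map first, repairing poor geometry in ISOLDE. Build protein loops shorter than about 15 residues with MODELLER or AlphaFold, and short RNA gaps with Rosetta FARFAR2. Cap longer gaps unless they lie at an interface. Assign protonation with PROPKA and inspect histidines. Keep metals with convincing density and coordination, using Li-Merz parameters matched to the water for magnesium and a bonded model for structural zinc.

Solvate in a truncated octahedron with 15 Å padding, neutralize, and add 150 mM KCl. Minimize, then heat over 1 ns with solute restraints of 5 kcal/mol/Å². Release these over 20 to 50 ns at constant pressure, freeing rebuilt regions first, so that ions settle before the RNA moves.

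Equilibrate each replica separately, then run at 300 K and 1 bar with PME, a 10 Å cutoff and hydrogen mass repartitioning for 4 fs steps. Save every 100 ps. Monitor interface and RNA tertiary contacts throughout, since damage can begin after 500 ns. If the particle is too large, simulate a subcomplex with its cut edges restrained.

Define contacts by heavy atoms within 4.5 Å, discard the initial drift, and report occupancies per replica, flagging rebuilt residues. For lifetimes, count a break only beyond about 6 Å to suppress flicker. Contacts that never break give only a lower bound.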